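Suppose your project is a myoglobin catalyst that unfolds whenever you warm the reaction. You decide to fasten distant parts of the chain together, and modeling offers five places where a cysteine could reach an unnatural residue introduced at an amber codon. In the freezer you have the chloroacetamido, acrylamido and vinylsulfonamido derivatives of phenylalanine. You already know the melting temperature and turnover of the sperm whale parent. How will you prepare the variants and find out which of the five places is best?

Most of you would add a C-terminal His tag and reach for nickel resin, since that excludes chains that stopped at the amber codon. With any of these three residues, however, that route can give dimers and oligomers, and you would blame a good site. So leave the tag out of the gene. Cleaving it later may be too late. If you have already cloned it, insert a TAA stop in front of it.

Lyse the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, where thiols should react slowly. Put the clarified lysate on SP Sepharose Fast Flow, and run a linear gradient to 500 mM NaCl in that buffer over 60 minutes at 1 mL/min. Inspect the fractions for truncations, pool the good ones, and concentrate on a 10 kDa filter. Next, give the protein a night near pH 8.5 to help open staples close. Exchange into 50 mM potassium phosphate, pH 7.0, and use Superdex 75 in the same buffer if dimer persists or you want crystals.

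Only now should you judge a position. On SDS-PAGE, a long-range staple runs ahead of the parent, so densitometry estimates the stapled, parent-like and dimeric shares. Chloroacetamide closure removes 36 Da. The other two close without changing mass, so add iodoacetamide and look for the 57 Da gain that marks a free cysteine. If closure is incomplete, try chloroacetamide before moving the site. Then measure melting temperature, heme retention and turnover, because a complete staple may add no stability and can cost you most of your activity.

Nobody knows whether the tag, the resin or the buffer causes the oligomers, and the evidence is narrow and qualitative. Treat this as a sensible default, and try both routes when a protein is difficult to purify untagged.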